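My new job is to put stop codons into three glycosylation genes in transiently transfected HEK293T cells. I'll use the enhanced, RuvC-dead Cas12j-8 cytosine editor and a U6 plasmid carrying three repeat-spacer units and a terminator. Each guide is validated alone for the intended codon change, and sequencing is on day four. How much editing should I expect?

Most people would ask whether the cytosines lie in the editing window, but the single-guide validation covers that.

My forecast really turns on a protein missing a function that it needs in vitro. Requirements found among a few purified ingredients don't always hold in cells, where much else is present. Cas12j uses RuvC to process arrays in the tube, so I might predict almost no editing and rebuild a usable plasmid.

That prediction would be too low. For unknown reasons, this editor works about as well from plain three-spacer arrays in HEK293T as from single guides, and reportedly stays efficient without a 3′ ribozyme. The evidence is narrow, but I'll expect each site near its single-guide level.

I'll run the plasmid as it is, beside the individual guides and their mixture, with editor and total guide DNA fixed, and compare the same base at each site. If array and mixture agree within replicate scatter, I'm adding no processing elements.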